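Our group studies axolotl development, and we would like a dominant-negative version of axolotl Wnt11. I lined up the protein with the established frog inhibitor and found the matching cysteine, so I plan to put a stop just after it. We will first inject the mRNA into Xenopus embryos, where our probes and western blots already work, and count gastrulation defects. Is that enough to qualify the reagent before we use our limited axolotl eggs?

A quick defect count could pass a construct that overactivates signaling, because too much Wnt11 and too little both disrupt gastrulation. A low count could also make you abandon the gene when a slightly different cut would work.

The most useful change is to clone several endpoints at once. Matching the cysteine does not ensure matching potency. Human WNT11 becomes a better inhibitor when it stops 12 residues before the aligned site, losing that cysteine, while frog Wnt11b becomes worse. Evidence beyond that pair is thin, so you will have to find out which way axolotl goes.

1. Make your planned version, one about 12 residues shorter, and any neighbors you can afford. Leave no vector-derived residues or tags on the cut end, as extra residues can destroy most of the activity.

2. Give siblings equal dorsal doses of each mRNA, with full-length axolotl Wnt11 and the frog inhibitor alongside.

3. Blot the axolotl proteins using a common epitope. Calculate (candidate band/loading control) divided by (full-length band/loading control). A low value is a warning, though it does not tell you about degradation or secretion. Seeing dimers on a non-reducing gel does not establish potency either.

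4. Tally left, right, bilateral and absent pitx2c separately. You want a well-expressed candidate that raises the absent fraction. Mostly bilateral staining points toward excess activity. A drop in a β-catenin reporter cannot make this distinction.

5. Look for reduced nodal1 in the left-right organizer with your best candidate. Deliver it as plasmid, whose later, lower expression helps keep that tissue intact, and try rescue with wild-type ligand.

6. Base group sizes on each candidate's own pilot rates. Numbers borrowed from the frog inhibitor may be too small.

Keep the runners-up until you have confirmed inhibition in axolotl, since the screen establishes performance only in frog embryos.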